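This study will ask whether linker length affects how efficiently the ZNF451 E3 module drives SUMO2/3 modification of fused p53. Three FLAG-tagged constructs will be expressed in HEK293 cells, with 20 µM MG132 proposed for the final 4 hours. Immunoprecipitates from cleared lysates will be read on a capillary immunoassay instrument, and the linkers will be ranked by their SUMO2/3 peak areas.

The proposed MG132 treatment precedes recovery from cleared lysates, and under those conditions it diminishes the SUMO2/3 signal on ZNF451-p53 without significantly altering total fusion. Capillary detection reads the same immunoprecipitate as a blot would, so it cannot restore that signal. Because proteasome inhibition has not behaved consistently across laboratories, we will determine its effect here before ranking linkers.

Cells expressing the reference construct will receive MG132 or vehicle. Each group will undergo both standard lysis and hot SDS lysis, the latter to include any insoluble conjugates. SDS will be diluted before immunoprecipitation. For each sample, we will divide the fusion's summed SUMO2/3 peak area by its summed FLAG peak area, then compare drug with vehicle within each lysis method across independent transfections.

An increase will keep MG132 in the protocol. A decrease restricted to standard lysis will move the study to hot SDS lysis. If the ratio is unchanged or decreases under both methods, we will rank the linkers by this ratio in cells given no MG132.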